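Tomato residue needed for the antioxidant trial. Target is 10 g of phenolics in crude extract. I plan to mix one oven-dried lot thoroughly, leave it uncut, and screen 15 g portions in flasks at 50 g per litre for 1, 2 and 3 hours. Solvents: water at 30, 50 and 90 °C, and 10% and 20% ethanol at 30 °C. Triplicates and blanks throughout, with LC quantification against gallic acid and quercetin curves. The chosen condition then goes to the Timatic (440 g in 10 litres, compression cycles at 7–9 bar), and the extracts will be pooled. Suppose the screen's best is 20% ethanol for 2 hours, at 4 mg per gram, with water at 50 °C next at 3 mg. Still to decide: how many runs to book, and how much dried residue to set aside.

At 4 mg/g, a 440 g charge gives 1.76 g, so you need six runs on paper. Water at 3 mg/g gives 1.32 g and would need eight.

I would first check what that 4 mg represents. Assuming UV detection, the gallic acid curve converts any absorbance near 280 nm into apparent phenolics. Oven-dried tomato can contain hydroxymethylfurfural, other browning products and aromatic amino acids, so even a phenolic-free extract could give peaks while the solvent blanks stayed clean. These would have to supply roughly a quarter of the total to cost you two extra runs. That is possible if you sum every peak from a browned lot, but unlikely if you count only resolved peaks with phenolic spectra. Check the large early peaks against a hydroxymethylfurfural standard.

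The Timatic could also extract differently from the flasks. However, the material and piece size are the same, and the loading is similar, at 44 versus 50 g/L. Pressure cycling mainly improves wetting and liquid exchange, while 7–9 bar barely changes solubility. Water would have to gain a third relative to ethanol to draw level, so I expect a similar yield and the same choice of solvent.

The more predictable loss is liquid left in the residue. At a rough 3–4 mL/g, you would retain 1.3–1.8 of the 10 litres. If the screen's yield was calculated from solvent added, that leaves about 1.5 g per run, making seven runs just sufficient.

Book seven runs with 20% ethanol for 2 hours, near 30 °C, plus one reserve slot. Set aside about 3.5 kg for those eight charges, plus roughly 0.7 kg for the screen if each time point has its own flask. Press the spent residue, and use the first run's recovered volume and confirmed phenolic concentration to settle whether you need the reserve.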